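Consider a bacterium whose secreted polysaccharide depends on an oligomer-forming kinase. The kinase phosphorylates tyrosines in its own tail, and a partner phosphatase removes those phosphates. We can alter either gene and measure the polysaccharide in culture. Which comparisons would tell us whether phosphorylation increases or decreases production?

The usual approach replaces the tyrosines with phenylalanine, but that changes the residues as well as preventing their phosphorylation. The difference matters: in at least one Vibrio cholerae strain, certain VpsO tail substitutions lower output whereas a dead kinase raises it.

Write output as Y(phosphorylation, residues, kinase abundance). To learn the effect of the first variable, we must hold the second fixed and monitor the third.

1. Fixing the residues excludes tyrosine substitutions and kinase deletions.
2. A Walker A lysine-to-alanine change lowers phosphorylation with the tyrosines intact.
3. Deleting the phosphatase raises it with the tyrosines intact.
4. If that deletion acts through kinase-dependent phosphorylation, the dead kinase should override it, so we need the double mutant.
5. Abundance can move too, so we blot for kinase. We also confirm phosphotyrosine loss in the double mutant, since active phosphatase can leave even the parent blank.

Inhibition predicts Y(dead) > Y(parent) > Y(phosphatase deletion), with the double mutant resembling the dead kinase. Simple stimulation predicts the reverse. We therefore measure polysaccharide directly in these four strains and take the direction from their order.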